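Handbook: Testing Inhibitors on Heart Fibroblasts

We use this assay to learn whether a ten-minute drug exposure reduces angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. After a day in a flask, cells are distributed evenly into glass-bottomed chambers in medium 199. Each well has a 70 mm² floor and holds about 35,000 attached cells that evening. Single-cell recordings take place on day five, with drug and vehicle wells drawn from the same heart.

1. Work out the density. Below roughly 300 cells/mm², an approximate guide, these fibroblasts can drift toward a myofibroblast state and lose detectable entry within five days. Our wells start at 35,000 ÷ 70, or 500 cells/mm², so that concern does not apply.
2. Keep the ordinary even seeding. Confining cells to a small drop is useful when there are too few to crowd the surface, and these already crowd it.
3. Change to serum-free medium with 0.01% bovine serum albumin at least 24 hours ahead, because serum itself stimulates the cells.
4. Load the indicator and mark a small region inside each cell, so that touching neighbors do not contribute to its trace.
5. Apply drug or vehicle for ten minutes, alternating the order of wells to balance time since loading.
6. Give 100 nM angiotensin II without external Ca²⁺, then restore 2 mM Ca²⁺. This separates the brief release peak from sustained entry.
7. Confirm both phases in vehicle wells, then compare entry within each heart, since the animal is the independent replicate.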